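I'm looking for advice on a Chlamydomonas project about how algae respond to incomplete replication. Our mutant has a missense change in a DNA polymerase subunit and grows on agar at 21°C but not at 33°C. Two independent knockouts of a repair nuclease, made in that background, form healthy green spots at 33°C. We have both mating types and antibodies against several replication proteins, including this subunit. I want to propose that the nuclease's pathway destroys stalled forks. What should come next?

First find out whether those green spots still lack polymerase. A missense protein may be unstable in the heat, and recovering it would relieve the defect without telling you anything about fork destruction. A faulty polymerase can also supply mutations from which faster growers are selected, potentially even at 21°C. Your two lines could have recovered independently, and so could a third.

1. Grow wild type, the polymerase mutant and the exact two lines you spotted at 21°C. Run a time course at 33°C to find when the single mutant loses the subunit, then harvest all four at that time and immunoblot with a loading control. If the subunit proves stable in the single mutant, depend on the genetics below.

2. Compare each knockout with the single mutant. This is the main decision point. If the subunit has returned, write that growth is associated with restored polymerase and set the fork model aside for those lines.

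3. Knock out a second member of the repair pathway, choosing one without major jobs elsewhere. A failure to rescue argues against the pathway.

4. Make new doubles by crossing and dissect tetrads, scoring the progeny promptly. If only occasional doubles grow at 33°C, suspect suppression and blot them as well. Inducible degradation of the subunit, if you can establish it, offers a separate test.

5. Backcross the original lines to see whether rescue separates from the knockout, reintroduce the nuclease gene, and sequence the polymerase allele. Do this before declaring a suppressor, because losing the nuclease might itself change the protein level. How often suppressors occur in such strains is unknown.

Your pathway proposal becomes defensible when the subunit remains depleted, the second knockout agrees, and rescue travels with the knockout and disappears on complementation. You need all of these, because a blot cannot detect restored activity or a bypass.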